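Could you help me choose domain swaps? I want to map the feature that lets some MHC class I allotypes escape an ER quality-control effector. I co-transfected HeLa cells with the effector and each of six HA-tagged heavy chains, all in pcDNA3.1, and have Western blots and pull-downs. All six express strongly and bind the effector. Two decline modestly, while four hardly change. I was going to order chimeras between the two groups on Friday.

Hold the order until you know those groups are real. Your vector uses CMV, and abundant heavy chain can stay stable while bound to its effector, probably because the endogenous disposal machinery is full. Your chimeras could end up mapping expression differences.

1. Reclone the heavy chains under the weaker SFFV U3 promoter. This is the change that matters most. Leave the effector construct alone.
2. Test 50 to 500 ng per well in six-well plates, balancing with empty vector, and find low, comparable, measurable levels.
3. For each allotype, calculate the plus-effector to minus-effector band ratio and divide it by that of an unrelated HA-tagged protein in the same backbone. Work where reducing substrate no longer reduces this value. Support for the promoter effect is narrow and qualitative, so this is your own test of it.
4. Only then vary the effector, remembering that an excess can destroy normally resistant allotypes.
5. Verify the classifications by chase, including a known sensitive substrate.

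Build chimeras from pairs that still differ, and save the CMV plasmids for pull-downs.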